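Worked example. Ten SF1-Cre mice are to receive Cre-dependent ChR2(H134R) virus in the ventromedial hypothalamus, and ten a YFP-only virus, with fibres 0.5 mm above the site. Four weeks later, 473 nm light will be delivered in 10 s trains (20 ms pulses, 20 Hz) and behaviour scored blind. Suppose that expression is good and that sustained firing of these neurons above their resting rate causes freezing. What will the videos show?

The obvious reading is that blue light will drive the SF1 neurons, so the ChR2 mice will freeze and the YFP mice will not.

This could fail if the pulses did not produce sustained firing. ChR2(H134R) closes relatively slowly, and very rapid or prolonged illumination can hold some neurons in depolarisation block. Here, however, each 20 ms pulse is followed by 30 ms of darkness, against a channel closing time constant of roughly 20 ms, which allows substantial repolarisation. Twenty hertz is within this opsin's usual working range. Some desensitisation and missed spikes are likely over 10 s, but the neurons need only fire above their resting rate, which is typically a few hertz. With good expression and fibres 0.5 mm away, ordinary light powers should achieve that.

The obvious reading holds. The videos will show ChR2 mice freezing shortly after light onset, staying largely immobile through the train and resuming activity afterwards, while the YFP mice carry on much as before.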